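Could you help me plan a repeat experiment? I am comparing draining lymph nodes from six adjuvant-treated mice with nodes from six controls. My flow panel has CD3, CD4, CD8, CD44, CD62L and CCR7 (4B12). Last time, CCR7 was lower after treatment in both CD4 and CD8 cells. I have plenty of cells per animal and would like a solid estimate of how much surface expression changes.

Use your spare cells for paired washes. Adjuvant may change local CCL19 levels, and bound CCL19 conceals CCR7 from 4B12, so simply repeating the stain could reproduce a false decrease.

1. Run a pilot, because the evidence is slim and not all labs agree. Check that cold CCL19 loading dims control cells, then try 15–60 seconds of ice-cold 0.2 M acetic acid containing 0.5 M NaCl. Adopt the shortest time that recovers signal without compromising viability, lineage markers or unloaded cells' CCR7.
2. At harvest, keep everything chilled and prepare acid and mock aliquots from all twelve mice. Treat, immediately neutralize with plenty of cold buffered medium, and wash twice.
3. Stain them together, adding viability dye and fluorescence-minus-one controls for each aliquot.
4. Report both background-subtracted medians per subset, and test whether stripping alters the treatment effect.

The acid-washed comparison is your better estimate of surface expression, provided control staining holds steady. A deficit that disappears suggests occupancy. One that persists deserves permeabilized staining and mRNA analysis.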